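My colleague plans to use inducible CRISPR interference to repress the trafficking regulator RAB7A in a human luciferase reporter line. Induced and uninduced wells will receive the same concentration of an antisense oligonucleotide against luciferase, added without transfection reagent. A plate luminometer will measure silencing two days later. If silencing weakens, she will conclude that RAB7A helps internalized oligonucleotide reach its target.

The plan needs a measurement of how much oligonucleotide the cells contain. Weaker silencing could accompany either a smaller load or poorer use of the same load, and luminescence cannot distinguish them. Fibroblasts lacking the lysosomal regulators TFEB and TFE3 can accumulate less from their medium, although this varies from lab to lab. Whether her RAB7A-depleted cells do so is something she should check directly.

At two days, she should wash off surface material and quantify the oligonucleotide with a hybridization assay, taking treated minus vehicle content per milligram of protein. Dextran belongs alongside it, but cannot stand in for this cargo.

With equal contents, her design stands. With less in the depleted cells, she should try several doses and exposure times, going higher in those cells and matching the vehicles, then compare silencing at shared contents. If none are shared, her inducible system lets her try loading first and repressing afterward.

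I recommend adding the oligonucleotide assay now and making her conclusion conditional on weaker silencing at equal content.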